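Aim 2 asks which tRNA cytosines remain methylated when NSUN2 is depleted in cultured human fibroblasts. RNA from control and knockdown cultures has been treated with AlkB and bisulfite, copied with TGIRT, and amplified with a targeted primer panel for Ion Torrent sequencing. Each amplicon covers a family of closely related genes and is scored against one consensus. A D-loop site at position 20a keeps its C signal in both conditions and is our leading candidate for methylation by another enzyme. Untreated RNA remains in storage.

Before attributing this signal to another enzyme, we will list the base at 20a in every expressed gene the primers amplify. If some encode U, they may create the signal. Modified uridine here, probably acp3U, survives AlkB and often reads as C after TGIRT. That error precedes sequencing and would also persist after knockdown.

For a mixed family, we will add untreated and AlkB-only amplicons and assign reads using differences outside 20a and the primers. AlkB-only reads will give f, the C-encoding share, and e, the rate at which U-encoding members read as C, in each condition. Inseparable families will borrow an approximate e from U-only families.

Expected retention is f·m + (1−f)·e, where m is the conversion-resistant fraction. We will not simply divide by f, because that magnifies the uridine term.

An m5C call requires retention in independently assigned C-encoding reads, or clearly above (1−f)·e, with neighbouring cytosines converted. Otherwise we will exclude the site as likely uridine misincorporation. Identifying acp3U itself would require independent evidence, such as mass spectrometry.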